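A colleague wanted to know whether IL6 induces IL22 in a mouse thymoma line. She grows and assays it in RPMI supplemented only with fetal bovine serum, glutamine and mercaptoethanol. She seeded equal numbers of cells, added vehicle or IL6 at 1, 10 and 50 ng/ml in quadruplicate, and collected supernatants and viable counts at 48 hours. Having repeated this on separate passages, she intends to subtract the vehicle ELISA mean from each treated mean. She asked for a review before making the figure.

Her analysis is appropriate. The thing to check in an experiment like this is whether the cells receive a maintenance cytokine. IL7 can amplify IL6-induced IL22 while inducing little alone, and vehicle subtraction then leaves its contribution inside the apparent IL6 effect. The evidence comes from one lymphoma line, but it is reason enough to wash IL7-maintained cells and stimulate them both with and without it. Added TNFα or IL1β would raise the same concern.

Her cells receive none of these, either during routine growth or in the assay. There is no IL7 supplement to wash out and no earlier exposure to allow for, so she should proceed with the data she has.

1. Convert absorbances to concentrations using each plate's standard curve, correcting for dilution. Rerun samples above the range at a greater dilution, and flag those below the quantification limit.
2. Average the four wells for each condition within each passage.
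3. At every dose, calculate the IL6 effect as mean IL22 with IL6 minus mean IL22 with vehicle from the same passage. Avoid fold changes if the vehicle value is close to zero.
4. Inspect the viable counts. If they vary with treatment, divide the IL22 in each well by its live cell number and repeat the subtraction, so that extra cells are not mistaken for greater secretion.
5. Plot the differences against dose, showing each passage along with the mean and its confidence interval. The separate passages are the replicates, while the four wells describe technical variation.
6. State the medium, seeding density and 48-hour collection time in the legend.

If the increase is reproducible, she can report that IL6 induces IL22 in this line under these culture conditions. No additional arm is needed for that conclusion.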